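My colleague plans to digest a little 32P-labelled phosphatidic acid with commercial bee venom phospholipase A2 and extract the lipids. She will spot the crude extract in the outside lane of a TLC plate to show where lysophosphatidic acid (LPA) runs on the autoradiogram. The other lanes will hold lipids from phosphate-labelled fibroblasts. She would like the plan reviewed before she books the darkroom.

The plan is sound. Such digests can contain a product that migrates as monoglyceride, at least with a fluorescent ether-linked substrate, and that matters when the mixture goes into an assay or its yield is inferred from substrate loss. Her digest only marks a position on film. Any monoglyceride would carry no 32P, and the labelled LPA would still show where LPA travels. Neither purity nor yield enters her conclusion, so extra staining or purification would add nothing. She should spot the crude extract and expose the plate as planned.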